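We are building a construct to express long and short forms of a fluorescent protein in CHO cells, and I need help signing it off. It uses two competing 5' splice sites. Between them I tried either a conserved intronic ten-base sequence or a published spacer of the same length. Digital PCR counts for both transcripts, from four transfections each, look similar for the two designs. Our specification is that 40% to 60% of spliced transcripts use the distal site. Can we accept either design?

You can judge each design directly against the specification.

Similar results from a conserved sequence and a published spacer would deserve suspicion if you were deciding whether the conserved sequence regulates splicing. Both might suppress the proximal site, because spacers chosen to avoid exonic motifs can still carry intronic ones. Answering that question takes several unrelated controls screened for both kinds. Your target, though, is an absolute fraction of transcripts. No control value enters the calculation, so none can bias it.

First confirm that each junction assay detects only its intended transcript. For every transfection, divide distal copies by the sum of distal and proximal copies. Then calculate the mean and 95% confidence interval for each design across its four transfections. Accept any design whose interval falls entirely between 40% and 60%. If both qualify, use whichever is more convenient.

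Measure the fraction again if you change the flanking sequence or host cells, and check the two proteins directly if their ratio also matters.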